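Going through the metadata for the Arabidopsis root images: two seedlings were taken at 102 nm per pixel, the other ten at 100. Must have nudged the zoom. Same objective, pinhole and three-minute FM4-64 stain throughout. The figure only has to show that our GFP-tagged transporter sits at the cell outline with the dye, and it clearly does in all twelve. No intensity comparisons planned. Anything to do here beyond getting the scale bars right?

No, a 2% difference in pixel size has no bearing on whether the transporter sits at the cell outline. Keep all twelve, without resampling, and draw each scale bar from that image's own metadata. If you give pixel size in the methods, write "100 to 102 nm per pixel."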